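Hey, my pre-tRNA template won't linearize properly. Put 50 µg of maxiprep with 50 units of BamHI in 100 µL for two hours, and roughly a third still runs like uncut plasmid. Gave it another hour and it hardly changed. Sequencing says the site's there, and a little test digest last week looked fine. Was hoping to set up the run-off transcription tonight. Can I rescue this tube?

Yes, you can very likely rescue it for tonight. Dilute to 500 µL with 1× buffer, add 200 units of fresh BamHI and give it one to two hours at 37 °C. Just waiting longer won't help much, as the original enzyme has probably faded.

There are three likely causes, in this order:

1. The digest was too concentrated. At 0.5 µg/µL, the maxiprep probably makes up much of the volume, bringing salt, ethanol or EDTA that your small test diluted out. The larger volume usually fixes this.
2. There was too little active enzyme. One unit per µg is marginal for supercoiled plasmid, especially from an old tube, and the top-up covers that.
3. Some plasmid was irreversibly denatured during alkaline lysis. This form resists cutting and runs near the supercoiled band, but is unlikely if last week's test used the same prep.

To tell them apart, take 5 µL of the diluted reaction and digest it alongside in 20 µL with another 10 units. After an hour, run about 200 ng of each beside uncut plasmid. If both are linear, carry on. If only the small one is, ethanol precipitate the main batch and redigest. If neither improves, try the enzyme on another plasmid with a BamHI site: if that cuts, gel purify your linear band for tonight and keep lysis under five minutes next time.

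Once it's cut, extract with phenol/chloroform, ethanol precipitate, wash with 70% ethanol and resuspend in RNase-free water at about 1 µg/µL. Don't transcribe the mixture as it stands, because circular template makes long read-through RNA that eats up your NTPs. A faint trace of uncut plasmid is fine if you're gel purifying the pre-tRNA.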